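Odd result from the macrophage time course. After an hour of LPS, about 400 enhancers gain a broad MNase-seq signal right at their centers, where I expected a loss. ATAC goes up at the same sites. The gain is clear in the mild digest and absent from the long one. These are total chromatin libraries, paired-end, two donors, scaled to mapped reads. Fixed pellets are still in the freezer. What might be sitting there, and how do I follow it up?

My best bet is nucleosomes that LPS has made more accessible or partly unwrapped. A mild digest preferentially releases open chromatin, so signal can rise without any gain in occupancy, while a long digest destroys the same particles. That fits the ATAC increase. The main alternative is a large complex of factors such as NF-κB, AP-1 and coactivators, which total chromatin libraries cannot distinguish from histones.

First, split your existing fragments by length and plot length against midpoint around these enhancers. A band near 150 bp favors nucleosomes, whereas fragments under 100 bp over motifs favor factors, though size alone won't settle it. Check each donor separately, compare digestion ladders across time points, and rescale to unchanged enhancers, since mapped-read scaling is sensitive to digestion differences.

Then use the pellets for H3 or H4 MNase-ChIP at zero and one hour, with mild and long digests and matched inputs, keeping short fragments. Try qPCR with short amplicons at six to ten sites plus stable nucleosome and nucleosome-free controls before sequencing. If histone signal follows the mild-digest gain at the center, you have sensitive nucleosomes. If it looks flat, plot the mild ChIP's fragments under 140 bp separately, normalized to their own total, and see whether a central peak appears that fades in the long digest. Fragile nucleosomes at fly and yeast promoters are cut short even by mild digestion and get swamped in total coverage, though enhancers in macrophages may differ. If still only the input rises, suspect factors and try p65 or PU.1 ChIP.

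Save some material for sonicated H3 ChIP, which will help show whether occupancy itself changed, independently of MNase.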